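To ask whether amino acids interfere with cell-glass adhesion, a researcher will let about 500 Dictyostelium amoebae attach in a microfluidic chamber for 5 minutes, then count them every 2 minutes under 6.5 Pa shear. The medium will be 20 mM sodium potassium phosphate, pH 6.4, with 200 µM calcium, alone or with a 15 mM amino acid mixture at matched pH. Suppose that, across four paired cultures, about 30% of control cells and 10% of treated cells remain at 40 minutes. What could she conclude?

Let's imagine that we announce weaker adhesion and turn out to be wrong, despite matched pH and paired cultures. What could those controls have missed?

We might suspect osmotic stress, since the buffer is dilute. It supplies roughly 45 mOsm, and the mixture adds roughly 15 to 20. Both solutions remain more dilute than ordinary growth medium, and the strong rounding response of Dictyostelium generally takes additions of a hundred mOsm or more. This small step is unlikely to cut retention threefold.

Could we have removed the calcium? At pH 6.4 the amino groups are almost all protonated and bind calcium weakly. We would need to lose much of the 200 µM, whereas we expect only a small change in a buffer already dominated by phosphate.

The remaining possibility is that we claim too much about mechanism. These cells sense amino acids as nutrients, and counting cannot distinguish interference at the glass from a cellular response that changes contact area. Forty minutes is too short for starved controls to become aggregation competent, though faster signalling remains possible. That would change our explanation, but the cells would still be holding on less well.

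With about 150 cells remaining against 50, consistently across the pairs, she can conclude that the 15 mM mixture reduces the cells' ability to stay attached to glass at 6.5 Pa, leaving about a third as many at 40 minutes. This supports interference with adhesion, while leaving open which amino acids are responsible and whether they act directly at the interface.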